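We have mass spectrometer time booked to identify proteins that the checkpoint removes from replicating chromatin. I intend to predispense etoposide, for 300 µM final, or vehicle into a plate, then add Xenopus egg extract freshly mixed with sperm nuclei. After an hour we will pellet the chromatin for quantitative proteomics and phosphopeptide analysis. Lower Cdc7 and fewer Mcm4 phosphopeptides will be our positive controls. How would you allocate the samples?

First change the plate setup so that etoposide arrives about 30 minutes after the sperm, once a spare well shows formed nuclei. Predispensed drug traps topoisomerase II on chromatin that is still decondensing. You get undersized nuclei with less Cdc7 whether or not the checkpoint operates, and the spectrometer cannot distinguish that loss from regulated removal.

Your positive controls would therefore reward the faulty design. Cdc7 is normally in excess over the opposing phosphatase, PP1, so a large fall in Mcm4 phosphorylation probably needs both poor Cdc7 loading and checkpoint recruitment of PP1.

Spend most samples on late etoposide and vehicle, each with and without 5 mM caffeine, at 23 °C. Harvest everything at the same interval after sperm addition. Confirm checkpoint activation separately, for example through Chk1 phosphorylation, and assess caffeine reversal protein by protein.

Experience differs between labs, so before using your booking, pilot additions at 0, 15 and 30 minutes by microscopy and blotting. Look for normal nuclear size, less trapped topoisomerase and more Cdc7 with the longest delay.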